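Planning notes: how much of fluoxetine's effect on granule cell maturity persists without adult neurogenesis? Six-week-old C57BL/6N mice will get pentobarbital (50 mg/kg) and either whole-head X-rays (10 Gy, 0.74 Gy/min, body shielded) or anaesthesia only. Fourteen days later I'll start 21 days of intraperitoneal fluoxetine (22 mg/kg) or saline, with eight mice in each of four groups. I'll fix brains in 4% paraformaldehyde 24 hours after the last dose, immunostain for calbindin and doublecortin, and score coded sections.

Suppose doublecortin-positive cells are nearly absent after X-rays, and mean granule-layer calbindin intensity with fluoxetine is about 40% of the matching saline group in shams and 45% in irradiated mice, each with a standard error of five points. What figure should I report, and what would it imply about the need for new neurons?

A dividing progenitor receives 10 Gy over about 13.5 minutes and probably dies or stops dividing within days. A young postmitotic neuron may survive and lose doublecortin before fixation five weeks later, escaping detection. Such survivors would make up roughly a few percent of the layer, far too few to explain a halving of its calbindin.

A mature granule cell survives, clears the anaesthetic within hours, and has two weeks to recover before meeting fluoxetine. Lingering inflammation could alter its calbindin, but the irradiated saline group accounts for that baseline shift. During the final 24 hours, norfluoxetine persists and calbindin protein has little time to recover, so the cell is fixed in its treated state.

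Calbindin falls by 60% in shams and 55% after irradiation, so the figure to report is 55/60, or about 90% of the effect retained. The rough standard error is 11 points, giving a 95% interval of about 70–115%. The five-point difference, with a standard error near seven, is compatible with no loss. New neurons are therefore largely unnecessary for this effect, which reflects a change in existing granule cells. That is consistent with dematuration, although calbindin alone does not establish functional immaturity.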